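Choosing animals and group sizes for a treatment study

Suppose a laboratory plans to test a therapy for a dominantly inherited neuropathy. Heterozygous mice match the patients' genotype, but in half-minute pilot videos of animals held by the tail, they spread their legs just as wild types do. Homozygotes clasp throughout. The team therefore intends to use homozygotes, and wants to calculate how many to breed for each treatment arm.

That calculation should wait, because the pilot may have discarded the better model. Mildly affected mice can take several minutes to close their hindlimbs, while wild types generally stay open. Under an approved protocol with distress stopping rules, film heterozygotes and wild-type littermates hanging for six minutes without a break. Measure the between-limb angle blind at 1–2 and 4–5 minutes. If heterozygotes narrow late, confirm neuropathy by nerve conduction, then size the study on the late angle, using your wild types' variance. The timing is poorly established across lines, so inspect each minute before fixing the endpoint.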